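Dear student,

A virologist would naturally assume that a mouse retrovirus with an intact core is ready to copy its RNA into DNA. Yet in the test tube, GTP stabilizes cores without restoring full copying, while ATP does both. Nobody knows why, but counting cores plainly overrates activity.

Stem cell biologists meet something similar. Pancreatic progenitors can display both standard identity markers and still yield few insulin-making cells, possibly because they are partly patterned as intestine. In each field, looking ready is easier than finishing the job. Now to your plan.

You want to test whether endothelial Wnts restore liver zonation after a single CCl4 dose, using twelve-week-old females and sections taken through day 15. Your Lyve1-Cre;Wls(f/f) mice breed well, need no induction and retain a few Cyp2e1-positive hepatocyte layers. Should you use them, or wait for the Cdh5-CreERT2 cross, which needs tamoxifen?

Those stained layers are your intact cores and your marked progenitors. They suggest a capacity, here for being killed by CCl4, without demonstrating it. In fact, expect the Lyve1-Cre mutants to have normal day 2 ALT/AST and no visible damage. Perhaps the remaining cells activate too little CCl4, though that is untested. You could spend months describing recovery in livers that had nothing to recover from.

Please don't turn this into a rule that narrow bands always protect completely. Other zonation mutants suffer reduced or unchanged injury, so measure it in every genotype.

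Wait for the inducible cross, and mind the order, because deleting two weeks ahead also prevents visible damage. Give CCl4 on day 0, followed by three consecutive daily tamoxifen doses. Treat Cre-only controls identically, and keep groups of both genotypes without CCl4, since deletion itself disturbs zonation. Confirm similar ALT/AST rises on day 2, backed by histology and perivenous macrophages on days 3–5. Only then compare zonation on days 5, 7 and 15.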